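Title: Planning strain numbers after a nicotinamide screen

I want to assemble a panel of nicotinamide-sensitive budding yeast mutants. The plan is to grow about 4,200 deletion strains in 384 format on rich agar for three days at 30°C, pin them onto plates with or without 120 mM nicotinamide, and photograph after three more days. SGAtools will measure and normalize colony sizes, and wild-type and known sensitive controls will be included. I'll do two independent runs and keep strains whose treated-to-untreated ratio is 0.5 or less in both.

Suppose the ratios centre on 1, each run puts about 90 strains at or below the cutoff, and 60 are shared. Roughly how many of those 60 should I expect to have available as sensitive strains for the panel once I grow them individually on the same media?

Expect most of them, roughly 50 to 55 and possibly nearly all 60.

Pinning and scoring noise can certainly put false hits into a single run, but you have required two. If each run picked 90 of 4,200 strains at random, the expected overlap would be 90 × 90 / 4,200, or about two strains. You have 60, so random error explains very little of the shared list. Repeatable plate effects are largely handled by SGAtools normalization, and the treated-to-untreated ratio accounts for strains that simply grow slowly. With ratios centred on 1, a halving in both runs is a substantial effect.

The 30 or so unshared hits in each run are probably a mixture of noise and mild sensitivities near the cutoff, and your rule has already removed them. Because you will retest on the same medium at the same dose, the phenotype should carry over, apart from a few borderline or very small-colony strains. Streak out all 60 and plan for a panel in the fifties.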